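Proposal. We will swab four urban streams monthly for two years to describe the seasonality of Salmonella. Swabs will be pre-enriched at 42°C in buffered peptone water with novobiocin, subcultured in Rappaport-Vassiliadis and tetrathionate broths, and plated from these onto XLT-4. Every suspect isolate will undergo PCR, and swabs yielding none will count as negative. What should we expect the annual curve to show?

Review. Many readers will worry about other bacteria mimicking Salmonella on the agar, but your PCR deals with that.

My concern is that both routes end in an outcome with many possible causes, namely failure to grow. Different faults can then produce matching answers. In fruit flies, two gene-disabling techniques can both cause sickness even when the gene is dispensable, possibly through separate side effects. Here each broth could suppress cells that are present. Expect a curve that runs low, perhaps with troughs that reflect recovery more than the streams.

Both broths can miss surface-water Salmonella that grows on a direct plate of the pre-enrichment, and their recovery can sag for months. The evidence is limited, and cell stress is only a possible explanation, but you might lose one positive in seven. From the first month, add a direct XLT-4 streak on transfer day, read at 24 and 48 hours at 37°C. Require every route to be negative before recording "not detected", and plot the curve with and without the direct-only positives.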